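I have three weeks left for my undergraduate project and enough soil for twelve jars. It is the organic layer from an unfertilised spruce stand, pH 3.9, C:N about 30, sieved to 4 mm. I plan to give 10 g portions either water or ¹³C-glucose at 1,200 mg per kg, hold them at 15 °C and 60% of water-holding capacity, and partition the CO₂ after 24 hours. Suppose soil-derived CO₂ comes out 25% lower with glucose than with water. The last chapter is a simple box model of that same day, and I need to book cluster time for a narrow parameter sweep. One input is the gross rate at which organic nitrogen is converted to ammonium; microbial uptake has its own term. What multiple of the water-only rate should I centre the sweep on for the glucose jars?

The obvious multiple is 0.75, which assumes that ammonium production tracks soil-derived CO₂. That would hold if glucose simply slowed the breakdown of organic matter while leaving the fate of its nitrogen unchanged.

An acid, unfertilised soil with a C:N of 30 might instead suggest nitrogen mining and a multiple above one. Lower soil-derived CO₂ cannot rule that out, because it records only which carbon was respired. Microbes could burn glucose in place of native carbon while still stripping nitrogen from organic compounds, and the partitioning would look just the same. That removes the case for 0.75 without supplying another number. Cells with spare fuel might equally conserve their amino acids and release less ammonium, and nothing in the plan shows which response is faster. Extra uptake does not settle it, since that has its own term.

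Which response wins is an empirical matter that reasoning cannot reach. Work with nitrogen-poor spruce humus shows that glucose at around this dose increases gross ammonium production severalfold within the first day, while native respiration drops. The increase is weak or absent after fresh mineral nitrogen, but this stand is unfertilised. Whether the extra ammonium comes from mining or from microbial turnover remains unsettled.

The sweep should be centred on about 5 times the water-only rate and span roughly 2 to 10. That rests on a narrow range of soils, so the chapter should call it an assumed input. The direct check is to add a little ¹⁵N ammonium to glucose and water jars and calculate gross production from its dilution over the same day.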